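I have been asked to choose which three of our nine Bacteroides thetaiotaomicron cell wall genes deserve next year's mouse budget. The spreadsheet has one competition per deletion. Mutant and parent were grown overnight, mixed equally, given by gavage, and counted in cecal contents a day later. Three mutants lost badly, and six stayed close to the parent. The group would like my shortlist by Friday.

I should retest those six, using exponential and stationary inocula side by side, before dropping any. Wall mutants can regain normal shape overnight, so a deficit of tens of times could look like less than twofold and scramble my ranking. Growth inside the mouse may not expose it. I'll match viable doses, divide each animal's recovered mutant-to-parent ratio by its inoculum's plated ratio, and compare the logs between arms. Evidence for this masking is narrow, so I'll image both phases to see which mutants need retesting first. Friday's shortlist will be provisional.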